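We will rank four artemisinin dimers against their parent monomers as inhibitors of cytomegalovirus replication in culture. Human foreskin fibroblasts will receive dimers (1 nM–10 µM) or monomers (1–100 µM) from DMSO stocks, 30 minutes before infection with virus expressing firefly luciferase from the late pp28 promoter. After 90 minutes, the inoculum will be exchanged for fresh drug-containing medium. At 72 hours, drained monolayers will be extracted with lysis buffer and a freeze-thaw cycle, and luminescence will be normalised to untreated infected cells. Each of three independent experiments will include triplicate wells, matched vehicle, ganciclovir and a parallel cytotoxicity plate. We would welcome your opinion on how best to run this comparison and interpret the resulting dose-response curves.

My first thought is that less light could mean inhibited luciferase instead of less virus, if dimer follows the cells into the extract. However, draining, lysis and substrate addition should dilute free drug by roughly a hundredfold, leaving about a nanomolar from a 100 nM well. Lipophilic dimers may accumulate in cells, but they would still need to be potent luciferase inhibitors, and these bulky endoperoxides don't resemble the flat aromatics that typically are. I doubt this could affect the ranking.

I also wonder about host cell damage at the highest doses. To explain a curve, it would have to appear near the antiviral midpoint, which the parallel cytotoxicity plate will reveal if matched for confluence and exposure.

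So I would run the comparison as planned, using roughly threefold dilutions, constant DMSO and an inoculum within the reporter's linear range. I'd confirm that vehicle matches untreated wells, fit each experiment separately, and rank by EC50, reporting maximal inhibition and CC50/EC50 alongside. Midpoints outside the tested range should be given as limits. Because pp28 expression depends on viral DNA synthesis, I'd read a leftward shift at nontoxic doses as more potent inhibition of replication, at or before late gene expression. Shifts well beyond twofold would exceed what simply carrying two artemisinin units explains.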